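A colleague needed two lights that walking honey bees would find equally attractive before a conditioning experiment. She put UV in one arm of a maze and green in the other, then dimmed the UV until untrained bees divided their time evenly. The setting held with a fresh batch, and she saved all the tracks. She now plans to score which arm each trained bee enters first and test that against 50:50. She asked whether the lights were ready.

They are not yet shown to be ready, because she balanced time and will score entries. Ignoring switching, time in an arm is the fraction of bees entering multiplied by their mean stay. UV tends to hold confined, dark-adapted bees longer, so equalising time tends to dim it until only about a third enter it first. Bees that learned nothing could then appear to have learned to avoid UV. Repeating the time match cannot reveal this.

She should extract first entries from her tracks and plot the fraction of bees in each arm every second. An early green lead followed by a UV lead indicates cancelling biases.

Next, she should run several intensity ratios at the final trial length, fit the fraction entering UV first against log ratio, and take the 0.5 point. Fresh bees should give a confidence interval within a preset margin. That confirmation matters because the retention explanation is unproven and matching on entries is untested. Excess time in UV will probably remain. Finally, she should judge learning against controls given identical light exposure.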